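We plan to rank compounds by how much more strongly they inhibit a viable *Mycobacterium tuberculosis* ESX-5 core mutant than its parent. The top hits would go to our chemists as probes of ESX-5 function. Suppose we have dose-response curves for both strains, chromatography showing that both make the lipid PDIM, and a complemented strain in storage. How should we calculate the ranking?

Each curve reflects both the mutation and the strain's background, and complementation repairs only the mutation. Such mutants can keep PDIM yet remain hypersensitive to ampicillin plus clavulanic acid after complementation, though evidence is thin. So verify restored secretion, then spot parent, mutant and complemented strain on 7H10 with and without 30 µg/ml of each drug. Hypersensitivity persisting in the complemented strain marks a background defect, possibly a leak, and calls for sequencing or rebuilding. Collect that strain's curves too, and rank only shifts that complementation reverses, using complemented IC50 divided by mutant IC50.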